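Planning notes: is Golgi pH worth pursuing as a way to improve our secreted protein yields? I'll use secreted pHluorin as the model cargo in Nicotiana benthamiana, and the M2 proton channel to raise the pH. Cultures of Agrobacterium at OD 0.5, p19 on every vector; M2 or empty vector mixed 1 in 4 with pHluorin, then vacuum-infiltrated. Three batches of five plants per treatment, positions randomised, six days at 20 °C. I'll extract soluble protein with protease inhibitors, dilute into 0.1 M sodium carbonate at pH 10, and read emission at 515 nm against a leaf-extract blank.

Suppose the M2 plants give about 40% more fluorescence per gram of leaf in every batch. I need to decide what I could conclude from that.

Because pHluorin responds to pH, the first thing to consider is whether M2 could simply make it brighter. That could happen in the leaf, but extraction and dilution into 0.1 M carbonate put both treatments at the same pH. The difference should therefore reflect the amount of folded, soluble reporter.

Empty vector also leaves open whether making an extra membrane protein changes accumulation regardless of proton transport. To explain your result, that would have to raise yield by 40%, whereas competition for expression capacity and ER stress would more likely lower it. Bacterial density, reporter dose and p19 are matched, so there is no obvious advantage in delivery or silencing suppression either. Channel activity is the likelier explanation.

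The more relevant limit is how far this cargo represents yours. A protein that is vulnerable to acid or to pH-dependent proteases may benefit where another does not, and a whole-leaf extract counts reporter still inside cells along with what has been secreted.

You could conclude that M2 co-expression gives about 40% more recoverable, fluorescent pHluorin per gram of leaf under these conditions, most probably by raising pH in the secretory pathway. That is good reason to pursue it. Next, try your actual products, with an apoplastic wash if export matters, and include a channel-dead M2 when you want to establish the mechanism.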